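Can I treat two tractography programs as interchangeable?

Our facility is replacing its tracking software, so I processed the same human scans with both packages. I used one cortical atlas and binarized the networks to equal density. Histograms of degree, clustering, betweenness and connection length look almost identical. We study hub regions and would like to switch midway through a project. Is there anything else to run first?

Yes, check whether the long connections join the same regions. Your histograms discard region identity, as does max(KS), the largest gap among their cumulative versions. If a program substitutes different short edges of similar length, clustering tends to give it away. Substituting long edges leaves a fainter trace, despite changing hub identity more. Your agreement is therefore mostly evidence about short-range structure.

Take the old network as the reference and bin edges into under 30, 30–90 and over 90 mm, using one distance matrix. Per bin, calculate shared edges divided by old edges, and new-only edges divided by new edges. Then correlate the regions' degree ranks. Agreement for one person across programs should at least match agreement between different people within a program. If long-edge overlap or degree correlation falls short, process the whole project with one package.

The evidence for this asymmetry is narrow and comes from artificial rewiring. You can confirm it by making length-matched swaps in your own network, shortest-first versus longest-first, and following max(KS) and degree correlation.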